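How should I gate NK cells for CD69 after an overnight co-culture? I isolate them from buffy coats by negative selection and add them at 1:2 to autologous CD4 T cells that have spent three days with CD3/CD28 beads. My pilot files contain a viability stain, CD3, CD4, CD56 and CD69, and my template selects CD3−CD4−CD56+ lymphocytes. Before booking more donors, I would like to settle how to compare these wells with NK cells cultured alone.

Label the NK cells with CFSE before mixing, and gate on that dye. NK cells can pick up CD3 from activated T cells and turn CD4-dim, so your template may discard anywhere from a twentieth to two-fifths of them, only in mixed wells. Those are probably the cells that made contact, so you risk understating CD69 induction.

Check purity, since stray T cells will label too. Use 5 µM CFSE for 10–15 minutes at room temperature, quench, wash well and divide the batch between conditions. Leave FITC free of antibodies. Add unlabelled NK cells to test for dye effects, and unlabelled T-only wells, which should leave your gate almost empty.

Harvest with EDTA and pipetting. Select live, single, CFSE-positive cells and confirm CD56, keeping CD3-positive and CD4-dim events. Wide pulses with full T cell brightness suggest conjugates.

The CD69 bias is inferred, and the overnight loss needs measuring in your hands. For each donor, report the fraction f of labelled cells your template rejects. Its error is f × (percent CD69-positive among retained cells − percent among rejected cells).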